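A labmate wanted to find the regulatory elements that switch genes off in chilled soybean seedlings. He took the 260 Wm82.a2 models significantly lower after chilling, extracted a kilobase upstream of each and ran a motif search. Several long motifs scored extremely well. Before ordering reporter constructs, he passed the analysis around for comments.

The usual first check is a different background set, but that leaves the input unexamined. Wm82.a2 treats dozens of ribosomal DNA segments as genes, and less residual rRNA in the chilled libraries could put them all on his list. Their repeated flanking sequences could then produce convincing motifs. He should align the transcripts to nuclear and organellar rRNAs, mark matches near 90% identity or better over 100 bases, and report that count separately. He should then normalize and test without them, and order constructs only for motifs that survive a fresh search.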